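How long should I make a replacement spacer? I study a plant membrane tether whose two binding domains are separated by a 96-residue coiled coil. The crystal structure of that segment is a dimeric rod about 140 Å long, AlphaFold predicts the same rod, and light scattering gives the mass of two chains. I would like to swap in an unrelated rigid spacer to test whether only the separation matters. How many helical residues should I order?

Measure the native segment by size-exclusion-coupled small-angle X-ray scattering before ordering anything. Crystallisation and AlphaFold can favour the same wrong packing, and two folded-back chains weigh exactly as much as two straight ones, so your spacer could be twice too long.

Take the length from where the distance distribution, P(r), ends. Plot ln[qI(q)] against q², keeping qRc below 1.3; the cross-sectional radius is Rc = √(−2 × slope). About 140 Å with Rc of 8–9 Å justifies roughly 95 residues. Half that length with 10–14 Å suggests paired hairpins, so remodel the domain positions first.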